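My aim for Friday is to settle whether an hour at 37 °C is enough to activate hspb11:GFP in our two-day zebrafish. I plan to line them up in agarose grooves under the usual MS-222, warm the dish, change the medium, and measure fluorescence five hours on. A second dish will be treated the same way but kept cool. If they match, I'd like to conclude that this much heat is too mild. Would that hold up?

It wouldn't, because I'd be creating the negative myself. MS-222 is tricaine, and the routine dose during heating erases a response that this temperature otherwise produces clearly. Changing the medium afterward comes too late, and my cool dish can't expose the problem. The heat probably works through increased muscle activity, which I would be shutting down.

I only need the embryos lined up for the camera. On Friday I'll leave both dishes drug-free through the heating and the wait, then anesthetize them alike and load the grooves just before imaging.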